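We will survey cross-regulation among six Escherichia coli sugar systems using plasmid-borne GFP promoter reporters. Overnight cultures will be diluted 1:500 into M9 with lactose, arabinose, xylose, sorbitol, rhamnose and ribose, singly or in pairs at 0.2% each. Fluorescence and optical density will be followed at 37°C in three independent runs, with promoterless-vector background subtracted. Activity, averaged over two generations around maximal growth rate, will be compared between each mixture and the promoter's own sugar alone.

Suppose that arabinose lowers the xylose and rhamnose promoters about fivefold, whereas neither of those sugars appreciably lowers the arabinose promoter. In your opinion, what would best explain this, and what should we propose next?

I'll follow the signal from the sugar onward. Could there be too little inducer? At 0.2%, each sugar is roughly 12 to 13 mM for these three, far above typical uptake affinities, and its concentration is identical alone and in the mixture. Depletion is unlikely around maximal growth. Arabinose could reduce another sugar's uptake, but that would itself be cross-regulation.

Once inside, each sugar activates its regulator, while its metabolism affects cAMP-CRP, which all three promoters need. Arabinose generally supports faster growth than rhamnose and somewhat faster growth than xylose. Adding it should lower cAMP relative to their reference cultures, whereas adding them to arabinose changes little. That gives asymmetry without dedicated repression, although a fivefold xylose effect at similar growth rates would suggest an additional mechanism, with repression by arabinose-bound AraC the obvious candidate.

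Finally, GFP must mature and accumulate. Changes in maturation, plasmid copy number or dilution could shift the readout, but are unlikely to produce fivefold losses, particularly if activity is calculated as production per OD.

My best explanation is a real hierarchy favouring arabinose, driven largely by differing responses to cAMP-CRP, with AraC probably contributing at the xylose promoter. I'd propose measuring CRP-only and constitutive reporters in the same media, then titrating cAMP and plotting each promoter against CRP activity. Mixtures that fall on the own-sugar curve support global control. Repression persisting at matched CRP activity points to a specific mechanism, which I'd test through AraC binding and promoter-site mutations, since deleting araC also abolishes arabinose metabolism.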